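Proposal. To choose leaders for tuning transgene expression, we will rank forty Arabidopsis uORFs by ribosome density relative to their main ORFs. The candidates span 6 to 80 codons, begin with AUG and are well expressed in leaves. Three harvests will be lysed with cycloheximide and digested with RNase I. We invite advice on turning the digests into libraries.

Review. Your candidates differ in makeup, and all must pass through one purification. Whenever recovery depends on makeup, a ranking partly reflects what was easiest to recover.

Here the purification is the gel. Ribosomes with vacant A-sites leave footprints of about 21–25 nt, even with cycloheximide. Though usually a minority, these can be enriched at starts and, on mainly one lab's evidence, over early codons and at stops. Your shortest candidates contain little else, so they could rank too low.

The customary 27–36 nt slice probably understates short-uORF occupancy, though perhaps only slightly, and other labs' findings are mixed. Excise about 20–38 nt so that you can check. Define the two size classes from read ends at stop codons, and confirm that the short reads are periodic. Then rank the candidates using long reads alone and both classes together, and see which ones move before choosing leaders to clone.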